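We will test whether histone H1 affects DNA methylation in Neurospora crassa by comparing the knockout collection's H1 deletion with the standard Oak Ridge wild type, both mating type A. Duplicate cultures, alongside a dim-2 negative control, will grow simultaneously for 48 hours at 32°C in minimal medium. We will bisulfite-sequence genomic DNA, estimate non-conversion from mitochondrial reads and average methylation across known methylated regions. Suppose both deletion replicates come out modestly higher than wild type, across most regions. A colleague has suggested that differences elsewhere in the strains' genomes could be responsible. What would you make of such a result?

Your colleague's explanation would require a background difference that raises methylation across many separate regions. That would be a serious possibility between unrelated isolates, whose methylated repeats differ considerably. The knockout collection, however, was made in the Oak Ridge background, so your strains should be nearly isogenic. A stray mutation is possible, and duplicate cultures would share it, but it would have to hit one of relatively few relevant genes and shift methylation upward. That is much less likely than an effect of deleting a major chromatin protein. Your reads can also confirm the deletion and reveal any substantial divergence.

Following the DNA from culture to final number, the first concern is that the strains might be at slightly different growth stages at harvest. After 48 hours together, both should be largely mature mycelium, so I would expect little effect unless growth differs obviously. Extraction then strips away the proteins, leaving no way for H1 itself to shield cytosines from bisulfite. Incomplete conversion could inflate the signal, but it would have to be higher in both deletion samples and would also raise normally unmethylated regions. Mitochondrial reads estimate this in each library, and dim-2 shows the background in the very nuclear sequences you are scoring.

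Material is also lost along the way. Bisulfite fragments DNA, PCR can favour methylated molecules, and some AT-rich repeats amplify or map poorly. These biases affect absolute percentages, but with essentially identical sequences processed together they should act similarly on both strains. Comparing cytosines covered in all samples keeps dropout from shifting the average.

I would read the result as showing that loss of H1 modestly increases DNA methylation at normally methylated regions, provided the increase exceeds the differences in non-conversion. Strain background is an unlikely explanation. Complementation would strengthen the attribution, but you can reasonably draw the conclusion from this design, leaving open whether H1 acts directly.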